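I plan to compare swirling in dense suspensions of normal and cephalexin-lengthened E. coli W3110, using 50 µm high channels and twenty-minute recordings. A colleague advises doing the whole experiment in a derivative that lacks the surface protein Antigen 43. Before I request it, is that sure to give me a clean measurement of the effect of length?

Yes, that strain, Δflu, works for this comparison, but you must confirm dispersal yourself. In the parent, cephalexin can sharply increase clumping, mixing stickiness into your length effect. The mutant's support comes from successful use, with no head-to-head test of clumping against the treated parent.

Use it for both lengths, wash identically, and match volume fractions. Watch your densest samples for twenty minutes for clusters that stay attached, even if swimming looks normal. If any persist, try removing debris or drug-free elongation. Once both stay dispersed, record, expecting weaker swirling from the long cells.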